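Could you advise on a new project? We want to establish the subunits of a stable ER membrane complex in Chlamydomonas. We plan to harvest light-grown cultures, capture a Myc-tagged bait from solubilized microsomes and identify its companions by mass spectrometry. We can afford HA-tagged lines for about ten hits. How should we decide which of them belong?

The delicate part is turning a long list into a short one. A criterion modelled on well-behaved positives removes real cases that behave differently, and the survivors then seem to vindicate it. When gut bacteria are sorted for binding to a sugar-recognizing protein, for example, dropping species undetected in the starting sample throws away rare but real binders.

For you, that criterion would be requiring every hit to bring down the bait. In trypanosomes, true subunits can fail in reverse, so your complex could come out too small. Experience elsewhere is mixed, and in an alga this is a suspicion to test.

Start with native gels, using mild detergent conditions that give a sharp bait band, and see which candidates travel with it. Include cells lacking each tag, since anti-HA can light up a large nonspecific band in trypanosomes and might do so here. Then run pull-downs both ways with negative controls. Accept reproducible co-migration with specific recovery in either direction, and call co-migration alone provisional.

Even a sharp bait band may lack a subunit that detergent has removed. For any missing candidate, blot across decreasing detergent concentrations before you retag, reject or downgrade it.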